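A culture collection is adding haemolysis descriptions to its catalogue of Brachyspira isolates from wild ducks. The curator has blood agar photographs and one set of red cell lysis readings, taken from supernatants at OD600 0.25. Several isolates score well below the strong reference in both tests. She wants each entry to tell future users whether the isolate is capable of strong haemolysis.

Start from what a reading contains. Absorbance reflects released haemoglobin plus background. Sterile broth supplies the background and detergent supplies complete lysis, so percentage lysis is L = 100 × (sample − broth)/(detergent − broth).

Supernatant activity can change as a culture grows, giving each strain a curve L(d) over density d. Matching densities compares curves at one point. That ranks capacity only if the gap persists, and in B. hyodysenteriae it sometimes closes, even for isolates that look weak on agar. The duck isolates may or may not behave similarly, so a second point is needed.

Choose early and later harvests from pilot growth curves, starting with OD600 0.25 and 0.55. At each, assay independent cultures on washed sheep erythrocytes beside matched strong and weak controls, diluting saturated samples. Calculate the gap, L(reference) − L(isolate), separately by density, and judge it against control spread with correction for multiple comparisons.

Two clear deficits support "weak". A deficit that closes means "strong in capacity, density dependent". An early deficit alone means "unresolved". If the curve is still rising, sample further along it.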